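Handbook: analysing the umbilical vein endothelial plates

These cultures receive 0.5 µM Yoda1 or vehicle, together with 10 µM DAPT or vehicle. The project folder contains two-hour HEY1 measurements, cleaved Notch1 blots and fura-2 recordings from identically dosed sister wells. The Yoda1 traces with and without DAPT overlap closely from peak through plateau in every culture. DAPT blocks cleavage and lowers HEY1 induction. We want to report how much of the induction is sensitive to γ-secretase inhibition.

These data arise when Piezo1 admits calcium, prompting Notch1 cleavage and transcription. DAPT can sometimes cut that entry by about 30%, making modest downstream losses ambiguous. Here the traces overlap, so the ordinary analysis applies.

1. Normalise to the shared vehicle group, because DAPT can lower baselines.
2. Subtract each matching unstimulated value to isolate induction.
3. Calculate 1 − (induction with DAPT / induction without) to obtain the fraction lost.
4. Report this as supporting γ-secretase involvement. Naming Notch1 requires knockdown, because the protease has other substrates.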